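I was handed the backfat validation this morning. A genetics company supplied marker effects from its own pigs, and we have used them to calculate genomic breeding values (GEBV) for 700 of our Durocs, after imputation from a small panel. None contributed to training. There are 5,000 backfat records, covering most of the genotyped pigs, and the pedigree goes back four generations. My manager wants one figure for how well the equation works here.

The figure I need is the genetic correlation from bivariate pedigree REML: cov(a,g)/√[var(a) × var(g)], with a and g the additive effects on backfat and GEBV.

My instinct is to give the GEBV no residual, since it only sums marker effects. But that assumes our imputation and litter records are flawless. If its heritability were 0.5, forcing independent noise into the genetic variance should multiply the correlation by √0.5, losing about 30%. That is only algebra, so I'll try the constrained version afterwards to see.

First I'll fit the GEBV alone with a mean, animal effect and residual. Low heritability would send me back to sample labels, parentage and imputation.

Next comes the joint fit, using all backfat records with their fixed effects. I'll free both residual variances and their covariance, because a wrongly recorded sire disturbs both measurements on a pig. Only if the GEBV residual converges to zero will I pin it near zero and drop that covariance.

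My manager also gets GEBV heritability and standard errors. With so few records, accuracy could easily have a standard error of 0.2.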